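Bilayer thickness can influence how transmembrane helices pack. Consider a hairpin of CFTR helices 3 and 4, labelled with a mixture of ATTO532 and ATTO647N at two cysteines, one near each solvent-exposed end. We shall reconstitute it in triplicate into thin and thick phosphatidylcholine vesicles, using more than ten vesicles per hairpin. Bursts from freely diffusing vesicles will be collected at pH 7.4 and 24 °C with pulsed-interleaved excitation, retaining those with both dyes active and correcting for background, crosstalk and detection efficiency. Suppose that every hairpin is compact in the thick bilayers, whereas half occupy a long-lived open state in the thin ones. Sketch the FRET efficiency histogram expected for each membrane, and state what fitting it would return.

Thick bilayers should give one high-efficiency peak, fitted by a single Gaussian. Thin bilayers should give that peak plus one at lower efficiency, with each fitted component holding about 50% of the area.

Occupied vesicles nearly always carry one hairpin, and the open state outlasts the millisecond transit, so the two conformations appear separately. Could acceptor quenching at one cysteine split the two labelling orientations into separate peaks? That would require very different dye environments, which is unlikely with both sites exposed to solvent. Both membranes also receive the same labelled mixture, so such a split should appear in the thick bilayers too. The extra peak therefore reports hairpin opening.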